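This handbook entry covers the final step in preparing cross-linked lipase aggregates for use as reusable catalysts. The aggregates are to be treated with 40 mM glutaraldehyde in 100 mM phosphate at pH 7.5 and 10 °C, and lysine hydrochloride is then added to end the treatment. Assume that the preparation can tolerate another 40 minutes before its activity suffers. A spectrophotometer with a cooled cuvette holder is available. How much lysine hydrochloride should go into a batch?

Choose the amount from a timed comparison, because a bigger excess can color more slowly. The reagent carries salt, which slows formation of its yellow-brown product with glutaraldehyde. At pH 7.0 and 25 °C, in protein-free 15 mM phosphate with 15 mM glutaraldehyde, the fastest dose is close to 50 mM, and 20 mM outpaces 200 mM. This ordering is not established for our colder, more concentrated mixture.

1. Prepare the batch buffer and glutaraldehyde without lipase, and hold it at 10 °C. Suspended aggregates would scatter light and obscure the color.

2. Set up final lysine hydrochloride concentrations of 20, 50, 100 and 200 mM, using stock adjusted to pH 7.5. Matching the pH keeps acidity from confusing the comparison.

3. Add a cuvette with 50 mM lysine hydrochloride and 150 mM NaCl. It holds as much chloride as the 200 mM cuvette, so comparing it with 50 mM alone shows what the extra salt does.

4. Record absorbance at 437 nm from mixing until 60 minutes, correcting for baseline. These are the most important readings, since only early measurements show speed.

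5. Read again after 24 hours and find the corrected absorbance on which the high doses agree. We assume that it corresponds to full conversion. Do not pick a dose by this reading, because slow mixtures can catch up.

6. Calculate progress as the corrected absorbance at each time divided by that shared value. One denominator puts all the doses on the same scale.

7. Where residual aldehyde is critical, run 50 and 200 mM quenches in parallel at equal pH. At 40 minutes, assay free glutaraldehyde by a method that works in lysine and is independent of the yellow-brown product, since late color might not mean late capture. If more is left at 200 mM, reject that excess.

8. For production, take the dose with the greatest progress at 40 minutes, subject to step 7, and enter the quench period on the batch sheet as part of cross-linking.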